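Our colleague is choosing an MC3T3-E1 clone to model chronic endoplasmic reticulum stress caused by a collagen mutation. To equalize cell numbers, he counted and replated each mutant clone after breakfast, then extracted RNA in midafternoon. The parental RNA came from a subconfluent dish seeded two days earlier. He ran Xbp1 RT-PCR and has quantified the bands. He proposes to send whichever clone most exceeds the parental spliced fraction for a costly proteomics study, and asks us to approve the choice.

The choice should wait for new RNA, because genotype and time since plating are confounded. The mutants were collected roughly six hours after a passage, when MC3T3-E1 cells show a pronounced, temporary rise in Xbp1 splicing without any added stressor. The parental cells had long since passed through that rise, which ends by 24 hours. A clone with no chronic stress at all could therefore look like an excellent model.

Even the ranking among mutants is uncertain. The response tracks cell spreading, so clones that flatten differently may carry different backgrounds. The top clone might simply be the one that reacts most to replating.

Adding a freshly plated parental sample would expose the problem, but would not measure anyone's resting state. Subtracting its value would assume that the background is equal across clones and adds to the mutation's effect, neither of which is assured. Detaching with EDTA would leave the response intact.

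We recommend the following repeat.

1. Count and seed parental cells and all clones in one session on identical plastic, recording the surface and time. Expect about a doubling each day and keep them below confluence.
2. Leave them for at least 24 hours before collecting RNA. This wait is essential even though no drug is being tested.
3. Harvest all lines together, including recovered parental cells exposed to 2 mM DTT for six hours as a positive control.
4. Amplify across the 26-nucleotide intron and express the spliced band as a fraction of both bands combined. List the parental fraction as well as the ratios to it.
5. Compare each line with its own subconfluent dish left for about 48 hours. Recovery in these mutants is unknown, so extend the interval for all lines if any is still falling.
6. Select a clone whose settled fraction exceeds the parental value across independent platings.

The proteomics cultures should receive the same recovery. Whether replating affects other branches of the unfolded protein response has not been tested.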